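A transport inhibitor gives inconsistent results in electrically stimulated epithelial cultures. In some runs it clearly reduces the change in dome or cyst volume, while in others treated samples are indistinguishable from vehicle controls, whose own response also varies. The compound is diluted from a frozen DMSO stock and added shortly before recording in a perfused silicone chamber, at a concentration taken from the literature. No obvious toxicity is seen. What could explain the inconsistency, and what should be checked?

The leading suspect is variable drug exposure. Silicone absorbs many hydrophobic compounds, and a short pretreatment may not reach targets behind tight junctions or gel. However, the varying controls suggest that some runs also have little transport response to inhibit.

First, plot treated against same-day vehicle responses. If failures coincide with weak controls, standardize culture age, starting size, temperature and pH, and verify current density, since equal voltage doesn't guarantee equal stimulation.

For domes, also track the surrounding sheet, because migration in a DC field can turn swelling into deflation. If it moves, titrate the PI3K inhibitor LY294002 to stall it (about 25 µM for MDCK) and analyze domes in stationary regions. Include it in every arm, since it may itself affect transport.

If the transport drug fails despite strong controls, precondition the chamber and tubing with it, pretreat for 30 to 60 minutes, and keep it in the perfusate, allowing for tubing dead volume. Use fresh single-use aliquots, check for precipitation, and keep serum constant and DMSO matched at 0.1% or less.

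To locate the problem quickly, compare fresh compound, old stock and chamber effluent in a dish assay with a known response, or measure them by HPLC. Weak effluent implicates the apparatus, favoring PTFE tubing and a glass or rigid plastic chamber. Weak old stock implicates storage. Also test about a third, three times and ten times the published concentration, which may be borderline in these cells.

Then randomize paired treatments, include unstimulated controls, and count independent runs as replicates. If verified exposure still gives mixed results, try an unrelated inhibitor of the same target.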